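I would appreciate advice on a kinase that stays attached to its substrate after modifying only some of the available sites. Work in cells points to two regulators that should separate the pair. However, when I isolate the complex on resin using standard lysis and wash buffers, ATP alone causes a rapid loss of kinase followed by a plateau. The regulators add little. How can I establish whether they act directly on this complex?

Most people would first add back lysate, assuming that a partner was lost. That overlooks the ADP left in the kinase after phosphate transfer. Nucleotide-free buffers can remove it while the proteins stay together, and ATP then sidesteps the slow exchange that regulators may control. Your rapid phase could represent those emptied kinases.

Put the ADP back first. Equilibrate the resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, and give half of it 10 µM ADP. Increase the loading time until release by ATP alone bottoms out, and do not wash afterward. Challenge each half with buffer, 100 µM ATP, regulators, or the combination. Titrate the ADP:ATP ratio, then fix it across loaded samples, because the nucleotides compete.

Normalize retained kinase to substrate and its starting value, then fit F(t) = P + (1 − P)exp(−kt), with rate constant k and plateau P. Loading should raise the plateau, and regulators should lower it again. This reasoning rests on indirect evidence from one complex. If loading has no effect, consider partners, membranes or phosphatases.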